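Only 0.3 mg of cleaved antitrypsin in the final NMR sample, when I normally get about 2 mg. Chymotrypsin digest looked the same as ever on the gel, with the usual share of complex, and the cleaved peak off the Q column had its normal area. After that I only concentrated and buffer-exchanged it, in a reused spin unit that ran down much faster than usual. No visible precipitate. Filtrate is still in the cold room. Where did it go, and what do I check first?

It's most likely in the filtrate. The normal Q peak puts the loss after the column, and an unusually fast spin in a reused unit points to a cracked membrane or failed seal.

Run a Bradford or gel on the filtrate, including the exchange washes. The missing 1.7 mg in 20 mL would be about 0.085 mg/mL, giving an A280 of only around 0.04, so a NanoDrop could easily miss it.

If it's there, concentrate it in a new, rinsed 10 kDa unit. For a large volume, dilute to below about 50 mM salt, reload the Q column and step elute first. Cleaved antitrypsin is very stable and should be fine, but check a gel and a quick 1D spectrum before pooling it with your sample.

If the filtrate is empty, the protein is probably on the membrane, especially if it spun nearly dry. Soak the membrane in a few hundred microlitres of buffer for 20 minutes, pipette gently over it and assay the wash. If that's empty too, mix the NMR sample and remeasure it.

In future, store reused units wet, stay within their rated g-force, and test the first filtrate whenever one runs fast.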